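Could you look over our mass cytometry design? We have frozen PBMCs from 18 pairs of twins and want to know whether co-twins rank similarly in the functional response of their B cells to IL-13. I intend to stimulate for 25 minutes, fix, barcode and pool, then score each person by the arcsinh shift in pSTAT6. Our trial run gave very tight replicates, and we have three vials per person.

Build the score around a next-day response. Barcoding reduces technical noise, but it cannot fix a biological mismatch. A truncated form of IL-13Rα1, whose abundance differs among people, supports pSTAT6 while dampening later transcription. Twins could match on phosphorylation and still differ in function. Adding a surface receptor antibody will not help, because it sees both forms.

1. Negatively select B cells, processing co-twins together.
2. Divide them between medium alone and IL-13, starting at 20 ng/mL. Check in a pilot that CD23 does not saturate.
3. Harvest both cultures after roughly 24 hours, and stain with a viability reagent and metal-tagged CD19 and CD23 antibodies.
4. Score each person as the percentage of live B cells expressing CD23 with IL-13 minus the percentage in medium. Use this for twin concordance.
5. Run 30-minute pSTAT6 on a separate aliquot as a secondary measure.

Repeat the extremes from another vial. Evidence for this mismatch comes from few donors, so check how well your two scores agree, and save RNA at harvest for isoform-specific RT-qPCR on discordant people.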